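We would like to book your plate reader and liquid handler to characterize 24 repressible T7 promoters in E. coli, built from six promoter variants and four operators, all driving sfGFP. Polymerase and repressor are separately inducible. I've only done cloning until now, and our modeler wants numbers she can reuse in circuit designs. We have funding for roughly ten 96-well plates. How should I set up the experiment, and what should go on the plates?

I'd run one pilot plate, then three plates on each of three days, starting from fresh colonies each time. Eight constructs at ten conditions per plate covers all 24 in triplicate.

For the pilot, test a strong and a weak promoter across both inducers. Choose three polymerase levels that barely affect growth, and a gain that doesn't saturate. Include all 24 in a polymerase-free host to catch accidental host promoters.

Give each construct six repressor doses, including zero and saturation, at the middle polymerase level. Add zero and saturating repressor at the high level, zero repressor at the low level, and one uninduced well. Fill the remaining 16 wells with medium blanks, nonfluorescent cells, a constitutive sfGFP reference, fluorescein standards and reporters of each inducible promoter, spreading their doses across plates. These convert strain-specific doses into relative regulator levels and show whether repressor still rises where output plateaus. Shuffle positions between days.

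Use black, clear-bottom, lidded plates with 150 µL of supplemented M9 glycerol and antibiotics. Dilute overnights 1:200, pregrow with repressor inducer for two hours, then induce polymerase. Shake at 37 °C, reading OD600 and fluorescence (485/520 nm) every ten minutes for 12 hours.

Give your modeler raw curves, growth rates and calibrated, background-subtracted production rates per OD during exponential growth. She can fit shared maximum output and activation steepness, an activation constant per variant, and repression constant, steepness and leak coefficient per operator. A constant leak won't transfer, because fully repressed T7 output scales with polymerase level divided by the activation constant. Your high-polymerase wells check this.

Before booking, rehearse the liquid handling with dye and have her fit simulated data from this layout.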